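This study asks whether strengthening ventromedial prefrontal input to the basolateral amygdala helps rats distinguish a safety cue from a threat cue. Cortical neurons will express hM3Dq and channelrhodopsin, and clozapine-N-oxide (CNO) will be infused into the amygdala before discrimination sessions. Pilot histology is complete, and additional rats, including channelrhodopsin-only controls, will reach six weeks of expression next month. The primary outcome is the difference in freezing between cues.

The conventional analysis would label CNO-treated hM3Dq rats as activated, but terminal hM3Dq can suppress transmission. In slices of this pathway, we provisionally expect currents near two-thirds of baseline. Because support is slim and findings vary between laboratories, we will establish the direction first.

In amygdala slices without prefrontal cell bodies, we will evoke currents of about 100 pA at −70 mV in picrotoxin, pairing flashes 50 ms apart every 30 seconds. Five stable baseline minutes will be compared with the last five minutes in 10 μM CNO. Change will be calculated as 100 × (CNO − baseline)/baseline and tested two-sided, accounting for cells sharing a rat.

A falling first current with a rising second-to-first ratio will suggest reduced release. Controls must show neither change. We will also compare drug-free ratios between groups for effects of expression.

Only increased transmission will justify the behavioral study, which will cross receptor with drug and include locomotion. Otherwise, we will validate optogenetic terminal stimulation as a replacement, allowing for possible recruitment of collaterals.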